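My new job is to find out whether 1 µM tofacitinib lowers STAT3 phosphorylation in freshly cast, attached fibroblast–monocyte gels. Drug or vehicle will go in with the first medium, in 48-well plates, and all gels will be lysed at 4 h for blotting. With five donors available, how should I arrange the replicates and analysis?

This is a single treatment at the start of a culture that evolves over days. Such designs mislead when the first dose is taken to speak for later events. In these very gels, tofacitinib at 0 h leaves the 72 h contraction intact, although at 24 h it largely prevents it, so a contraction experiment would need both times.

But my question ends at 4 h. These gels might well contract if I kept them, and that couldn't change what their phosphorylation was at harvest. Dosing at setup is right, and I need no delayed arm.

I'll cast three vehicle and three treated gels per donor, making thirty. Each donor's samples will share a blot. I'll normalise phospho-STAT3 to total STAT3, average the triplicates, and compare the five pairs of means, reporting the effect at 4 h.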